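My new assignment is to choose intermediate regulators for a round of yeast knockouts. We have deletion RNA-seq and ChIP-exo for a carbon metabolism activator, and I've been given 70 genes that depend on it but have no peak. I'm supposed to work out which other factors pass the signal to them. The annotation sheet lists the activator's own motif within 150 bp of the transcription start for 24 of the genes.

Those 24 proximal motifs catch my eye, because I could be seeking intermediates for genes the activator binds itself. ChIP can leave occupied sites undetected, notably near transcription starts for one yeast complex. Whether ours suffers likewise is unknown, so I'll check its established targets.

I'll hold the 24 as candidate direct targets and choose knockouts using the other 46, after scanning their full promoters. Another strong ChIP dataset might confirm many candidates, but a second blank won't disqualify any. They stay aside until tested without crosslinking or antibodies, by UV footprinting or motif mutation.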